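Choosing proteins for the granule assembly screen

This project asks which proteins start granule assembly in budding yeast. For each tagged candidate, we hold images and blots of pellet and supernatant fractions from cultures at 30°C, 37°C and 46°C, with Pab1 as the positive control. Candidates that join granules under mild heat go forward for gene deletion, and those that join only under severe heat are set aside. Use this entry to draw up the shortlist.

1. Reject no candidate on a native blot alone. Mild-heat associations can dissolve during lysis while Pab1 still pellets, so the shortlist would favor proteins that simply hold on tightly.
2. Repeat all three temperatures and halve each culture when stress ends. Harvest one half at once to measure stable association.
3. Crosslink the remaining cells before lysis to retain weakly held proteins. Use 1% formaldehyde for 1 hour on ice, followed by 0.1 M glycine and a wash.
4. Lyse cold, clear at 2,000 × g, and pellet at 10,000 × g, spinning for 10 minutes each. Reverse crosslinks in sample buffer (95°C, 20 minutes) so that proteins migrate normally.
5. Require a pellet-to-supernatant ratio above the matching unstressed control, with Pyk1 remaining soluble, because formaldehyde can trap proteins nonspecifically.
6. Shortlist candidates with foci and enrichment at 37°C, including those enriched only after fixation. These conditions have had little testing, so leave candidates with foci but no enrichment undecided.
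7. Check colocalization with granule markers before making deletions, because a pellet cannot identify the structure.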